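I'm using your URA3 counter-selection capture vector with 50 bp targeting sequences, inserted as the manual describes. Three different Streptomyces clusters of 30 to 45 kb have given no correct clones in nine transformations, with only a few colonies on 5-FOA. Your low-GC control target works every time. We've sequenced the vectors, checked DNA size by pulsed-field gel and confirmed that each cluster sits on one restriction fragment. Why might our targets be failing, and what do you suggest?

My best bet is that the 50 bp targeting sequences are recombining poorly. Short, GC-rich sequences can be repetitive or structured, and an easy control can hide marginal efficiency.

Rebuild with arms of about 1 kb. The gap between promoter and URA3 tolerates only about 130 bp, so put them outside the cassette, in this order: left arm, ADH1 promoter, short linker with a unique site such as PmeI, URA3, right arm. Keep both arms within the restriction fragment and in their genomic orientation. Linearize at the linker and select for the backbone marker on 1 mg/ml 5-FOA. Rejoined vector expresses URA3 and dies, while capture replaces the cassette. The arms needn't be at the vector's tips.

If you keep short sequences, choose the lowest-GC unique stretches within a few hundred bases of the fragment ends, or cut beside the existing targets with Cas9.

Next, consider low yield from inhibitors in the Streptomyces DNA or mediocre spheroplasts. Add that DNA to a control capture and clean it up if colony numbers fall. Otherwise, use 2 to 4 µg with 0.1 to 0.2 µg vector and optimise Zymolyase timing.

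Before rebuilding, confirm that your backbone carries a yeast ARS, because GC-rich inserts rarely supply one. An ARS-less version would explain this pattern, but with one present, 30 to 45 kb should be maintainable.

The gain from long arms is hard to predict, so I'd compare short and long on the smallest cluster first. Screen for both ends and the middle with a GC-tolerant polymerase and a source DNA control. If both fail, switch to Cas12a-based CAPTURE, ExoCET or a BAC library.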